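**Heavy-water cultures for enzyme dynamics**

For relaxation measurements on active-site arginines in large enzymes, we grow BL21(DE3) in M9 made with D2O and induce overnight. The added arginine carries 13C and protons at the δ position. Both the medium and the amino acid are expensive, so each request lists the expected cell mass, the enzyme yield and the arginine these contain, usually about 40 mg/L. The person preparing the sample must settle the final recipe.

1. **Treat the listed requirement as an underestimate.** Even with feedback inhibition, glucose and ammonium, short H2O cultures label weakly up to about 40 mg/L. The response then rises sigmoidally, topping 85% at 80–120 mg/L.
2. **Locate the plateau under our conditions.** Other groups have had mixed results, and D2O or overnight induction may move the curve. Grow small cultures from 40 to 160 mg/L of free arginine, using 1.2 times the mass for hydrochloride.
3. **Match the production schedule.** Add label around OD600 0.6, half an hour before inducing, and harvest at the usual time so that the test is representative.
4. **Quantify each culture.** Peak heights compare poorly between deuterated enzyme and a protonated reference, so measure labeled and unlabeled arginine-containing peptides by mass spectrometry, allowing for background deuteration.
5. **Fit a sigmoid and adopt the lowest dose on its flat top.** Anything on the rising section loses signal out of proportion to the saving.
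6. **Economize by making smaller batches.** This preserves the concentration that labeling requires and also saves D2O.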